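Dear Amara,

When would you answer a weak result by doing less? Dental researchers testing coatings that guide enamel regrowth may get only disordered crust from a concentrated mineral bath, probably because mineral precipitates everywhere. A slower medium lets a good coating produce aligned crystals.

Microbiologists counting mutants after ultraviolet light may likewise find almost no response at a high dose and a strong one at a low dose, probably because heavy exposure kills the cells that would have been counted. Both lose their result by forcing it.

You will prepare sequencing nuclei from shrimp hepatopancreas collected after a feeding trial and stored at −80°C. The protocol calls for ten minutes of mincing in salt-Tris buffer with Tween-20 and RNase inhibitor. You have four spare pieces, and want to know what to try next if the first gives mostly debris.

Your starting point is already vigorous, and a process driven past its best only worsens with further effort. Lysis stands where the mineral bath and the lamp stood, so stronger lysis could use up your spares and persuade you that the collection is worthless.

What those cases can't tell you is that frozen shrimp hepatopancreas needs no detergent. Thawing in buffer frees the nuclei, and Tween probably then degrades them, which inhibitors shouldn't be expected to prevent. Drop the next piece, still frozen, into 1 mL of cold Tween-free buffer. Give it one minute with scissors and one with pipettes, then clear the debris through 40 µm and 20 µm strainers in turn.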